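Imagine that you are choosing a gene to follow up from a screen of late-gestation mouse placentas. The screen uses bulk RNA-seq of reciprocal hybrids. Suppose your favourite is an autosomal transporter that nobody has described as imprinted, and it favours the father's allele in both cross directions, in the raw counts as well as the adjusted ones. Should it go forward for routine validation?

Ask yourselves what the mother's cells could do to this measurement. They carry her alleles, so they push a gene towards maternal expression in either cross. That is why we leave new maternal autosomal calls from late mouse placenta unresolved, even when they survive correction against bulk maternal tissue. We could still be looking at her transcripts.

Now look at the direction of our transporter. It favours the father. Adding the mother's RNA can weaken that signal, but it cannot create it. Could we have subtracted too much during correction? That cannot explain it either, because the preference is already there in the raw counts. And since the favoured strain switches when we reverse the cross, a simple strain effect will not account for it.

So we treat it like any promising candidate. We check that it meets our thresholds for size and significance, collect independent placentas from both cross directions, and measure allele fractions by a second method, such as pyrosequencing with a genomic DNA control. Send this gene forward for ordinary validation.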